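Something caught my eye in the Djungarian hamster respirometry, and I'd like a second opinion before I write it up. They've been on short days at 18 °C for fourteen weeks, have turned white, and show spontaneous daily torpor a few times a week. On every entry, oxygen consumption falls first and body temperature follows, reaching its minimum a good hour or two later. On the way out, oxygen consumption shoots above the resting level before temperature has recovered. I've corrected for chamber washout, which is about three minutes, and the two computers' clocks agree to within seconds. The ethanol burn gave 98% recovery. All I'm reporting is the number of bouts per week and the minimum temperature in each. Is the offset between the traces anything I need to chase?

No, the offset is what you should see in daily torpor, and you can go ahead and write it up.

On entry, the hamster turns down heat production first, and its body then cools only as fast as it can lose the stored heat. Temperature therefore trails oxygen consumption, and an hour or two between the minima is reasonable for this species at 18 °C. On arousal, the order is the same because the animal has to generate heat before it can warm up. The overshoot is the cost of rewarming, with much of that heat coming from brown fat.

Your checks have already covered the technical explanations worth considering. A three-minute washout and a few seconds of clock difference cannot produce a lag that long, and 98% recovery shows that the respirometry is working well. Your two measures do not depend on the alignment of the traces anyway.

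For the methods and analysis, I would just make these points clear:

- State how you defined a bout. Body temperature below 32 °C for at least 30 minutes is a common criterion. Use one signal throughout, because a metabolic threshold can pick up brief episodes that never meet a temperature threshold.
- Take each minimum from the temperature trace over the whole bout. Reading it at the moment of lowest oxygen consumption would give a value that is too high.
- Treat the hamster as the unit of replication, using either a mean per animal or a mixed model, so that frequent torpor users do not dominate the result.
- Give the ambient temperature alongside the minima, since it limits how far the animals can cool.

If you include a representative trace, one sentence in the legend will cover it: "Metabolic rate declined before body temperature during entry into torpor and rose ahead of it during arousal, transiently exceeding resting levels."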